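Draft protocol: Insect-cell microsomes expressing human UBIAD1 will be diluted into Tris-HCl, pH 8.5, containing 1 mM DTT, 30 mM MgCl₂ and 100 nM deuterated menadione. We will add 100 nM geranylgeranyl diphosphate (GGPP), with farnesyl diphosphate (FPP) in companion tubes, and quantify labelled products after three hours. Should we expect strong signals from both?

Comments: Background vitamin K in the membranes need not worry you, since you count only labelled products.

However, both reactions get a generous dose of a cofactor on the strength of family custom. What related enzymes require may not suit every substrate of this one, and a supplement can turn inhibitory.

With your magnesium, expect good MK-3 formation from FPP but reduced MK-4, which could be mistaken for a degraded GGPP stock.

Added Mg²⁺ can act in opposite directions on microsomal UBIAD1. FPP and geranyl diphosphate benefit up to 30 mM, but GGPP does best with none. Findings elsewhere are mixed, so verify this locally.

1. Remove MgCl₂ from the master mix.
2. Add it at 0, 0.1, 1, 10 and 30 mM for each donor.
3. Calculate the MK-4 loss as 1 − (rate with added Mg²⁺ / rate without).
4. Retain the supplement only where it helps, and retest it, along with pH, in each preparation.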